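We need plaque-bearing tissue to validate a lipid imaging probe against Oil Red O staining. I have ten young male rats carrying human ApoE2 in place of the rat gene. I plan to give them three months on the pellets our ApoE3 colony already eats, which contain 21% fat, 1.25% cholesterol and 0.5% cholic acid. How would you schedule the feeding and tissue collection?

Keep them off those pellets, or you could lose all ten in roughly one to three weeks. ApoE2 clears lipoproteins poorly, and this load can bring on fat emboli. ApoE knockouts can die just as quickly, apparently of pulmonary edema. Your ApoE3 colony, like wild-type rats, can look fine for months and tells you nothing about that risk.

First see whether roots from older chow-fed ApoE2 rats hold enough lipid for the probe. If they do not, give two or three animals something milder, such as a cholate-free Western diet, for a minimum of four weeks while the rest stay on chow.

Inspect breathing and activity morning and evening from the outset, because weighing will not reliably warn you. Draw lipids beforehand, around day five and every week, and remove the feed if they keep soaring. Euthanize any rat struggling to breathe. Necropsy casualties promptly, using frozen sections for fat staining, and abandon the diet if there are emboli or edema.

Findings differ between labs, so establish tolerance in your own animals before booking tissue collection, and continue the checks throughout.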